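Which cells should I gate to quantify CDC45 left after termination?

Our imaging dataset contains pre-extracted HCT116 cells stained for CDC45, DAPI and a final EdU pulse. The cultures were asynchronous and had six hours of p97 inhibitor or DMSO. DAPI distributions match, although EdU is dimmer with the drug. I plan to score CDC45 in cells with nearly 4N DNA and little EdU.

That gate can also collect cells stuck in late S phase, whose unfinished forks still carry CDC45. Matching DAPI distributions cannot exclude this, because p97 inhibition seems to brake the whole cycle at once, leaving cells roughly where they were. Your final pulse shows reduced synthesis but says nothing about distance travelled.

Set up sister wells with the label first. Apply 10 µM EdU for 20 minutes, fix a starting sample, and wash the remainder into inhibitor or DMSO. Fix these halfway through treatment, at six hours, and once controls have had time to complete replication.

Among labelled cells that have not divided, subtract the G1 peak from the mean integrated DAPI signal and divide by the distance between the G1 and G2 peaks. Controls should advance from about 0.5 towards 1. Score labelled G1 daughters separately.

If treated cells fall behind, even matched DNA content cannot establish termination. Test retention by depleting LRR1 or UBXN7 instead. Be cautious about refining the gate with CENPF or nuclear area, since p97 inhibition reduces both in G2 cells.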